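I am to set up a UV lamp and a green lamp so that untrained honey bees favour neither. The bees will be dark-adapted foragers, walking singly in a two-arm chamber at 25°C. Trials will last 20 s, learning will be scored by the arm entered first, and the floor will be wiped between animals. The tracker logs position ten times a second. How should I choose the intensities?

The handiest figure from the tracker is time per arm, but that merges two behaviours, going in and staying. Whenever one number merges processes that can pull opposite ways, it can read zero while both are strong. Pharmacologists meet this with receptors that both raise and lower the messenger cAMP: the reporter stays flat, and a busy receptor looks idle.

For my bees, time is roughly the fraction entering multiplied by the mean stay. If one lamp holds them longer, I would dim it until fewer entered, and call that balance. Arithmetic can't tell me which lamp, but bees are known to leave UV less readily. That is probably why only about a third enter time-matched UV first, despite its reputation for attracting them. I could mistake the resulting lean towards green for learning.

So I'll calibrate on first entry, in 20 s trials. I'll run several intensity ratios, fit the fraction entering UV first against log ratio, and take the point where it reaches 0.5. Fresh bees must then give a confidence interval inside a margin that I fix beforehand. I'll also plot each arm's occupancy every second, since this kind of match is untested and should leave surplus time in UV. If the two criteria disagree, I'll stop adjusting and judge trained bees against the measured choices of controls given equal light exposure.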